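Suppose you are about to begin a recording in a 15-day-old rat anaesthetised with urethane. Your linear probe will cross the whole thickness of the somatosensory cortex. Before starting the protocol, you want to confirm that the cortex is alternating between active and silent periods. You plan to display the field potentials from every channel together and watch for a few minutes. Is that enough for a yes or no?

Notice that every channel is on the screen, and that nobody is asking which layer any of them occupies.

The animal's age might have made you hesitate. In hindlimb cortex under urethane, a rat this young has its delta reversal some 750–900 µm down, in layers IV–V, whereas an adult has it at around 400 µm, in layers II–III. That matters when you park an electrode at a depth borrowed from adults, or name a layer from the place where the waves turn over. For those jobs, you would first measure the reversal in pups and tie it to histology.

Today's question is about timing. Do stretches of activity alternate with stretches of quiet? You can see that whether the deflections point up or down. A contact near the reversal may show only small slow waves, but you have all the contacts above and below it in view. Move the reversal by half a millimetre and your answer stays the same.

So watch the traces as planned, with no landmark calibration, and start the protocol once you see the alternation.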